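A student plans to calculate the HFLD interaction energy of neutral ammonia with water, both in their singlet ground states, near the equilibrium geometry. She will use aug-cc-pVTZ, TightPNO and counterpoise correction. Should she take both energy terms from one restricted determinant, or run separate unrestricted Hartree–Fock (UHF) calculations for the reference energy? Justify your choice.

Model answer: Sharing a determinant extends a constraint needed for dispersion to the Hartree–Fock term, which can reduce accuracy. For that to happen, lifting the constraint must change the wavefunction. It does in aromatic radical cation–water complexes, where UHF reference energies give better totals, possibly by allowing spin polarization.

Ammonia and water, however, are ordinary closed-shell molecules near equilibrium. Their electrons are all paired, and UHF converges to the restricted solution, for the complex as well as the fragments. Separate runs would return the same numbers.

She should use the single restricted determinant, form the counterpoise-corrected Hartree–Fock interaction energy, and add the dispersion calculated from those orbitals.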